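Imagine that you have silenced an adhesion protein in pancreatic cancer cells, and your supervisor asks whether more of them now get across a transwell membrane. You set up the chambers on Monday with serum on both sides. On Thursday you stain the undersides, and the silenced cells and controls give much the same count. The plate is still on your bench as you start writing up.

Before you write "no effect," put that plate under the microscope. Cells that come through can lose their hold and sink, and you have just tampered with their hold! Any extra arrivals could all be downstairs.

So count the floor, and count the live cells floating above it. Turn field averages into whole-surface numbers by multiplying by surface area over field area. Then show membrane and lower-well numbers side by side, and add them. That sum, once you have checked division and death, is your estimate of crossing. The stain alone tells you who hung on.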